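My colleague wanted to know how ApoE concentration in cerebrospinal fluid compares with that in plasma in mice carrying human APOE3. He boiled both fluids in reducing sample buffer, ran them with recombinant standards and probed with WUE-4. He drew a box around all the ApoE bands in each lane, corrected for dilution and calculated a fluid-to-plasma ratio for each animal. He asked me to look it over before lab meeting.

Summing the bands and reading them off a standard curve is customary, but it assumes that every form of ApoE stains equally well. With WUE-4, sialylated forms give less signal, even when denatured. Cerebrospinal fluid ApoE is generally more sialylated than plasma ApoE, so his ratios may be too low. A wider box cannot recover signal that never developed.

I recommended repeating the blot from unboiled material. Each specimen of both fluids should supply two matched portions, one incubated with broad-specificity neuraminidase and one with buffer only, initially for an hour at 37°C. Partners belong on one gel, with an enzyme-only lane and a fresh check of linearity. Digestion is finished when the upper bands have shifted down and additional enzyme yields no more signal.

He should then recalculate the ratios from digested portions. The antibody's bias is known from cultured liver cells, so its size in these mice needs measuring. If digested signal divided by mock signal is the same for both fluids, his first answer stands.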